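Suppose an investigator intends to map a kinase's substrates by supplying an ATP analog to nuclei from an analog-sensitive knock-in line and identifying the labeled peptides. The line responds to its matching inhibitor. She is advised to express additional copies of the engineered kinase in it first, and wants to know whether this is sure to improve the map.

For CDK12 in HCT116 nuclei, yes. Without the addition, labeling is feeble and misses the RNA polymerase II C-terminal domain, even though inhibition works. With it, that substrate appears and the candidate list grows about fourfold.

For other kinases or cells the benefit is not established, so she should first label equal amounts of knock-in and wild-type nuclei, alkylate, and blot for thiophosphate ester beside a working positive control. A signal barely above wild type is a reason to try extra kinase. A strong signal calls for pilot mass spectrometry. If the pilot recovers known substrates, the knock-in suffices, and if it misses ones with detectable peptides, she should try the addition.

A longer list may contain many off-target sites, even after background subtraction. Whenever she adds kinase, she should therefore confirm its expression and partner binding, then look for sites that decline when cells with normal kinase levels are inhibited, covering any compensating paralog too. For CDK12, fewer than half decline and the rest remain open. She should take the important ones into assays with purified enzyme.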